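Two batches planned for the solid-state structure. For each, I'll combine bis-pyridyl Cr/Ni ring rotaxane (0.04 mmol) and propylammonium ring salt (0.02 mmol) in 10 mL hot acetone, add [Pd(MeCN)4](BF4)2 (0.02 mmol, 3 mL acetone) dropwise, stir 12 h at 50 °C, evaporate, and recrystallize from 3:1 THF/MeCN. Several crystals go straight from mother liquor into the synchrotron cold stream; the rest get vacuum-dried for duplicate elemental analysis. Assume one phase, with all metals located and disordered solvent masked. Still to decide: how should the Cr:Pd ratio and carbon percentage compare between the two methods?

Matching a crystal formula to elemental analysis is a habit we inherit from compact small-molecule crystals, which survive drying unchanged and burn cleanly. Our crystals will probably be heavily solvated, so drying will change them. But it removes neither Cr nor Pd, and masking leaves the disordered solvent out of the crystallographic formula too.

How much could leftover solvent matter? THF is 67% carbon and MeCN 59%, against roughly 45% for an assembly of typical pivalate rings. Retaining 5% THF by mass would add about one percentage point, while picking up 2% water would subtract about one. Incomplete combustion of this metal-rich solid could also leave carbon slightly low. None of these alters the metal ratio.

We might also worry that crystallization selects one cage from a solution mixture. It could, but we want the solid-state structure, and both methods sample the same single phase. Even complete selection would leave this comparison intact.

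So we expect the same Cr:Pd ratio by both methods, within a few percent, using metal analysis on fully digested material alongside CHN. Assuming Cr7Ni rings, that is 21:1 if the crystal incorporates the feed's two rotaxanes and one extra ring per Pd, or 14:1 if only the rotaxanes enter, and the located rings will tell us which. Carbon in the dried solid should be close to the solvent-free crystallographic formula, roughly within a point, once we include all charge-balancing ions. Adding the masked THF and MeCN back would put the calculated carbon above the dried value.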